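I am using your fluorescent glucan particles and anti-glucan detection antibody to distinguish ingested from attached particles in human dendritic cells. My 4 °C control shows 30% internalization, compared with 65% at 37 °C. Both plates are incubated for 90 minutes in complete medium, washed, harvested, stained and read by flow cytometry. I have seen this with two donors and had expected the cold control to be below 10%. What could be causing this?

Most likely, attached particles are escaping antibody detection and being scored as internal. The quickest check is to stain particles alone, both fresh and after 90 minutes in your complete medium, at your usual particle number. Nearly all should be brightly antibody positive.

If only the particles from medium stain poorly, serum proteins are masking the glucan. This is especially plausible with human serum, which contains anti-glucan antibodies and, unless heat-inactivated, active complement. Try feeding in serum-free medium with 0.5% BSA, bearing in mind that this also removes opsonic uptake. If both samples stain poorly, titrate the antibody upwards, trying two and four times your current concentration. Keep to about five particles per cell and disperse them well, since clumps shelter particles from antibody.

If both stain well, the cold sample is probably warming up. Particles bound at 4 °C can be ingested within minutes during a warm harvest or spin. Chill cells and particles for 15 to 20 minutes before mixing, incubate on wet ice, and keep every wash, spin and stain cold. Harvest with cold PBS containing 2 mM EDTA, then Fc block and stain for 30 minutes on ice.

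Also check the gates. Select live, single CD11c or HLA-DR positive cells to exclude particle clumps, check compensation, and set the antibody boundary using particle-fed cells without detection antibody. A boundary set too high makes cells with one attached particle look negative.

On the next run, add a 37 °C well with 5 to 10 µM cytochalasin D, starting 30 minutes before the particles, alongside a DMSO control. If that falls below 10% while the cold control stays high, warming is the cause. If both stay high, it is detection or gating, and microscopy of the stained cells will show whether the unstained particles are outside. For green particles, trypan blue quenching is a useful fallback. Avoid simply subtracting the 30%, because the error may differ between temperatures.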